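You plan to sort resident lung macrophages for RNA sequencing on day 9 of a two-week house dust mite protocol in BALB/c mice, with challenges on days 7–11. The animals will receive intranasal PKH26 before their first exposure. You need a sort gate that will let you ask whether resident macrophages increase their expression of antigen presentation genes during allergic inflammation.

The usual gate collects all PKH26-positive leukocytes once monocytes and granulocytes prove negative, but it also admits cells gated as CD11b-positive dendritic cells, which are temporarily positive during challenges. Any dendritic cell transcripts in the tube could pass for increased antigen presentation by macrophages. Baseline, saline and endpoint checks can all miss the problem.

1. Alongside labeled, challenged mice, harvest labeled saline mice and unlabeled challenged mice on the sort day.
2. Define dendritic cells, monocytes, granulocytes, and alveolar and interstitial macrophages by markers. CD11c, CD11b and MHCII are shared by dendritic cells and interstitial macrophages, so try CD64 and MerTK for the live sort. Check a fixed aliquot for CD68, treating high cells as macrophages and low cells as dendritic cells.
3. Set the dye cutoff on the unlabeled mice, and record the number and percentage of positive dendritic cells.
4. Collect an early reference for each macrophage compartment. Expect both to start about four fifths labeled after 75 µl of 13 µM dye given 18 hours before the first exposure.

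Sort dye-positive cells only from within the two macrophage gates, and compare each population with its own reference.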